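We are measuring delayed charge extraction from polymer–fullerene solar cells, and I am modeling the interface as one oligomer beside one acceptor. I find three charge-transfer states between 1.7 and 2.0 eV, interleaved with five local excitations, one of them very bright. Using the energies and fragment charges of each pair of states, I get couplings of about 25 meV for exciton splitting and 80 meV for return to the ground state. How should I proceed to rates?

Recompute the 80 meV first. When charge-transfer states sit among local excitations, mixing can contaminate the off-diagonal charge element, and the two-state formula multiplies that error by the whole gap to the ground state. Recombination couplings can come out tens of times to a hundred times too large, even for clean-looking states, making rates up to ten thousand times too fast. Your splitting coupling is more likely to be within threefold, high or low.

Use multistate fragment charge difference. Assemble the donor-minus-acceptor charge matrix for the ground state and all eight excitations. Diagonalize it, and sort the eigenvectors into neutral ones, with eigenvalues near 0, and charge-transfer ones, near ±2. Express the Hamiltonian in that basis and rediagonalize each block. The elements connecting the blocks are your couplings. Keep adding higher states until recombination stops changing.

Then calculate Marcus–Levich–Jortner rates with relaxed, state-specifically solvated energies, provided the states are localized and weakly coupled. Not every group finds the same effect, so compare both sets of couplings for your interface instead of applying a correction factor.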